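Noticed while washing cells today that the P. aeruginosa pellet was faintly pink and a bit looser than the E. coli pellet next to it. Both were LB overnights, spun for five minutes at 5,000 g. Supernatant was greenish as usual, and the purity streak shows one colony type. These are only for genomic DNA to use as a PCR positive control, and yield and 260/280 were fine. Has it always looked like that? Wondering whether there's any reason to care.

Yes, it has very likely always looked like that, and there's no reason to care for this purpose. P. aeruginosa pellets are often faintly pink or salmon, a tint usually put down to the cells' own cytochromes and pigments, and it's easier to notice beside a cream-colored E. coli pellet. They also tend to pack less tightly because of the extracellular polysaccharide and DNA in an overnight culture, especially after a fairly gentle spin.

With the usual green supernatant, a single colony type, and good yield and purity, nothing here suggests contamination. Go ahead and use the DNA. About 1 to 10 ng per reaction is plenty for a positive control, and freezing a few diluted aliquots will spare the stock from repeated thawing.

If the loose pellet makes you lose cells during washes, spin at 8,000 to 10,000 g for five minutes and pipette off the supernatant instead of pouring.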